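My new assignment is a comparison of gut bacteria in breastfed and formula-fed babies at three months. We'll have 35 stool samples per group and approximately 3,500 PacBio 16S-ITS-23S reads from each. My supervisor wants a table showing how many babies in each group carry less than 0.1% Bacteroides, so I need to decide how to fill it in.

I can't put babies in that column on read depth alone. This kind of sequencing can show no trace of a plentiful genus in one sample while finding it in others. There's little to go on, and labs don't agree, so I'll try our own workflow on duplicate mocks containing Bacteroides. If both return every member at about the right level, 3/N is reasonable for those strains. If either fails, or I can't get a suitable mock, I'll enter "not detected by this workflow" until another assay justifies a ceiling.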